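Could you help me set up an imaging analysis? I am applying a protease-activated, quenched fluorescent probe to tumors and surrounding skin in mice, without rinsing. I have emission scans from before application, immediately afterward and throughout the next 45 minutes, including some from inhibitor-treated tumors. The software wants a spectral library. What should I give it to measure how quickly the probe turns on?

Give it four spectra, two of them for the probe. Quenching is incomplete, and the remaining emission can differ in shape from that of activated probe. With only one dye entry, unreacted liquid makes healthy skin look active. Subtracting the starting image cannot correct for that liquid moving or being consumed.

Start with each animal's untreated scan, which supplies autofluorescence and the empty stage. Next, sample skin just after application for the intact probe, and tumor at maximum response for the activated probe. Remove each site's autofluorescence from those two samples.

Hold the library fixed and fit all scans as a·Activated + u·Intact + b·Tissue + s·Stage, allowing no negative weights. Plot the regional sum of a, minus its pre-probe value, per treated area.

Before reading off rates, confirm that the peak-normalized probe spectra differ more than replicates do, that skin lands in the intact channel, and that your inhibitor lowers a. Evidence for the shift is narrow, so refit without Intact to see how much it matters. If separation fails, return to one dye spectrum with baseline subtraction and your inhibitor control.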